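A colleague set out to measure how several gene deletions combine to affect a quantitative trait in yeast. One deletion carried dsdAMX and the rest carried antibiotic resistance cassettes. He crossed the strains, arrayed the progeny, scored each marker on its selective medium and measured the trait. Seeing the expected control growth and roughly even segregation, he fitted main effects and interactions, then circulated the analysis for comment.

Trusting all selective plates equally is customary, but it overlooks how much more often D-serine can give the wrong answer. His controls cover few backgrounds, and errors in both directions preserve even ratios. Should one call in five be randomly wrong, that locus's effects would shrink by about 40%.

He should genotype the dsdAMX locus in all progeny by PCR, pairing a flanking primer with cassette and wild-type primers that give distinct bands, then retest discrepancies from single colonies and refit. Such errors are sparsely documented, so this comparison also supplies his own rate.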